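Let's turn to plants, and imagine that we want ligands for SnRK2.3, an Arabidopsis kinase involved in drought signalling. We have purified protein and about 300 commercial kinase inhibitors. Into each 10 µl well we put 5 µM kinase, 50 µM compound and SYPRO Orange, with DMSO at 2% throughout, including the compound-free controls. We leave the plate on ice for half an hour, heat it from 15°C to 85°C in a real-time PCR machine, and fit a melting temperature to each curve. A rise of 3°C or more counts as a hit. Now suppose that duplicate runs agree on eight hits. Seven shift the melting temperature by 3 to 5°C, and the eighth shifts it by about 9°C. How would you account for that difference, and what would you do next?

Let's first see what runs out. We have 50 µM compound and 5 µM kinase, so even full binding leaves 45 µM free. Nor does the shift stop growing once the pocket is nearly full, because tighter binding keeps tilting the balance towards folded protein. Half an hour is ample for most inhibitors to bind.

Now we can put rough numbers on the shifts. With an assumed unfolding enthalpy of 400 kJ/mol and a melt near 315 K, we gain about 2°C for each unit of ln(1 + [ligand]/Kd). Shifts of 3 to 5°C then suggest dissociation constants of roughly 5 to 15 µM, while 9°C suggests somewhat below 1 µM. That is about a tenfold difference, quite ordinary in an inhibitor collection. These are affinities near the melting temperature, however, and different binding enthalpies could change the ranking at room temperature.

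Could the eighth compound be fooling the dye? Simple quenching changes the curve's height without moving its midpoint. To fake 9°C, we would need a temperature-dependent signal large enough to distort the curve, which should be evident in the raw trace. Could it stabilise proteins generally? Osmolytes need hundreds of millimolar to do that, thousands of times our concentration, and DMSO is matched. Compound aggregates are possible, but more often give high background or destabilisation. For a kinase inhibitor meeting a kinase, pocket binding is much likelier.

So we read the eighth compound as probably the tightest binder and put it first in line. We inspect its curve, run a compound-plus-dye blank, and check that the shift grows with concentration. Then we measure inhibition of SnRK2.3 for all eight at a fixed ATP concentration, vary ATP for the best ones, and obtain a direct Kd by calorimetry. We expect the eighth to lead, while leaving its exact potency to those measurements.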